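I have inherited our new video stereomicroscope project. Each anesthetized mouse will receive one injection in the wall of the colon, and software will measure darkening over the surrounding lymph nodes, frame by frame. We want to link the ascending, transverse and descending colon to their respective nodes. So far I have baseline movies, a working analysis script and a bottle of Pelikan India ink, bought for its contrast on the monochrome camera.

First I need to replace that bottle with black Chinese calligraphy ink, preferably AMI. In the mouse gut subserosa, India ink sits where it is placed without visibly draining, as does graphite. I could inject perfectly and still record flat traces. Calligraphy ink also stays compact, but it reaches the node in seconds.

Could I use 2% Evans or Chicago blue? They would drain, but their spread would make each segment's territory look too large, and my script would faithfully measure that error.

The evidence is qualitative, covers one brand of each ink and leaves the cause untested, so I will try the new bottle in the ileum, undiluted. I want a tight spot, a dark vessel and a dark node inside a minute.

For the colon, I will frame the nodes and start the camera beforehand. Then I will slide a 29G needle in flat, bevel up, raise a subserosal pocket with 10 µl and save the one-minute frame. I expect ascending colon to mark the large node nearest the caecum, transverse the smaller colonic node, and descending the caudal node.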